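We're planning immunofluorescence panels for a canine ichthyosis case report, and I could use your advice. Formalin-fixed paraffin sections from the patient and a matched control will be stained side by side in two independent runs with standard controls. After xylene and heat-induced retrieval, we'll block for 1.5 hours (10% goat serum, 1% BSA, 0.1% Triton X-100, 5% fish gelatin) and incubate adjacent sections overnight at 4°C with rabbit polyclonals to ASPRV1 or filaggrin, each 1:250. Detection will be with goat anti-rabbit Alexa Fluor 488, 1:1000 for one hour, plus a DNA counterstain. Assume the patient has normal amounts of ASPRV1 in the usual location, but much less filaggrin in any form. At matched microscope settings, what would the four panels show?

Both proteins are concentrated in the upper epidermis, so that is where your comparison will be made. ASPRV1 is expressed mainly in the granular layer, while profilaggrin sits in keratohyalin granules there and its processed form extends into the lower cornified layer. Using two rabbit primaries causes no conflict, since they go on separate sections.

I would consider whether rabbit immunoglobulin or the secondary could stick to skin, especially to thick scale, and make the patient look filaggrin-positive. To hide a large reduction, that background would have to approach the specific signal in the control's granular layer. With your long serum and protein block, a secondary at 1:1000 and standard negative controls, that is unlikely. Some green autofluorescence from keratin, collagen and red cells is normal in paraffin sections, but it will also appear in the negative controls and should be distinguishable from granular cytoplasmic staining.

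The other consideration is that ASPRV1 processes profilaggrin, and a polyclonal may recognise both precursor and product. A processing defect alone could therefore leave staining bright. You have specified much less filaggrin in any form, though, so there is no accumulated precursor to maintain the signal.

Assuming the antibodies recognise the canine proteins, which your control skin will help establish, the control ASPRV1 panel should show a green band in the granular layer, possibly extending into the adjacent cornified layer. The patient ASPRV1 panel should show similar intensity in the same location. The control filaggrin panel should show strong, granular staining in the granular layer and signal in the lower cornified layer, while the patient filaggrin panel should be markedly fainter, perhaps patchy or close to background. Nuclear counterstaining should be comparable throughout, although the patient's cornified layer will probably be thicker. Compare patient with control within each antibody, since brightness between different antibodies does not indicate relative abundance.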